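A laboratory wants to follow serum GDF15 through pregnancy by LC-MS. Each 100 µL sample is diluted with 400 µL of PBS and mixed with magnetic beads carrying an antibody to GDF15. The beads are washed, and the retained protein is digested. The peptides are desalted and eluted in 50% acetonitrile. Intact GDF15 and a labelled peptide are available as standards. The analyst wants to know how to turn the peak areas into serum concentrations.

The calculation follows from the path the protein takes. A serum volume V at concentration C contains an amount CV. If a fraction R survives isolation and a fraction D yields the measured peptide, the digest contains CVRD, in molar units. Adding an amount H of labelled peptide gives a light-to-heavy area ratio y = CVRD/H. Later losses affect both forms equally and cancel.

The question is whether anything threatens R. When albumin is removed by acetonitrile precipitation, R depends on the small target staying dissolved. Salt can then drive it into the pellet, which is why that separation calls for plain water and about 60% solvent.

Here, an antibody does the separating. Acetonitrile appears only after digestion, to elute peptides, and no solvent pellet is discarded. PBS is a suitable binding buffer, so the preparation can stay as it is.

With V and H fixed, and R and D steady, y is linear in C. Ordinary calibration therefore applies.

1. Spike intact GDF15 into a target-free, serum-like matrix at six or more levels spanning the expected range.
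2. Take 100 µL of every calibrator, blank, control and sample through the same PBS dilution, capture, washing and digestion.
3. Add equal amounts of labelled peptide, desalt, dry, redissolve and measure y.
4. Fit y = a + bC to the calibrators, using weighting if the scatter grows with concentration.
5. Calculate each unknown as C = (y − a)/b.
6. Check spiked recovery and dilution linearity in pregnancy serum, since high concentrations can saturate the beads. Repeat samples above the range at a greater dilution and multiply by that extra factor.

Because the calibrators enter as intact protein, the slope b already includes capture and digestion yields. If the checks pass, the calculated concentrations can be reported.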